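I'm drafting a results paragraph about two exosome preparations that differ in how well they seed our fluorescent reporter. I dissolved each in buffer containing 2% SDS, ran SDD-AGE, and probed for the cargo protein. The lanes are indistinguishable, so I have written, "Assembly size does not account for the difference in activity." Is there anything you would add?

The SDS went in before you measured anything. Only resistant assemblies survived, and agarose barely separates small oligomers, so that sentence is premature.

Take unlysed preparations in PBS, equalize the cargo protein, and give them 15 minutes at 37°C in 0.005% glutaraldehyde. After a Tris quench, use SDS-PAGE and a western blot to compare oligomer ladders. You also need identically treated exosomes bearing only soluble cargo, plus their parent lysate. Such vesicles can produce a smear that the lysate lacks, so judge your lanes against them before calling anything aggregated.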